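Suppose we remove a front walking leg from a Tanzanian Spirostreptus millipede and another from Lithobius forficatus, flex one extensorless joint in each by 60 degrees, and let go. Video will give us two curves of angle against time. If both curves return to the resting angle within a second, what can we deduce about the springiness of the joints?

The curves reflect total restoring torque, M = E + cP, where E is elastic torque, P is excess internal pressure, and c depends on joint geometry. Detached legs may retain hemolymph, so P need not vanish, and either term could produce the curves. Indeed, both species' legs recoil, but only the centipede's isolated joints do.

To expose E, make P zero. Sever both neighboring segments halfway along, keep the ends open, and flex again. Now M = E, so call the joint elastic if it still springs back.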